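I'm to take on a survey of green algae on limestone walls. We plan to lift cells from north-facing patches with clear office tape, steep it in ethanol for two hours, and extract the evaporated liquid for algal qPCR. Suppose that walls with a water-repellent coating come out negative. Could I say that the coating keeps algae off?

The thing that touches the wall never gets extracted. With any such indirect preparation, a zero can mean either that nothing was picked up or that nothing got through. If my algae vanish between tape and eluate, I could end up endorsing a useless coating.

I know that ethanol or acetone soaks can, for no established reason, wipe out the signal from fungal spores on adhesive PCR film. Bead-beating that film recovers about as much as pipetting spores in, provided that the glue holds. Algae and office tape might behave differently.

I'll therefore dry known algal loads onto 3 × 1 cm strips, and compare steeping with direct beating in 800 µL of lysis buffer, against tape-free aliquots. If the glue clumps, I'll try Microseal 'B'. I'll interpret negatives only once my chosen route gives close to the tape-free yield.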